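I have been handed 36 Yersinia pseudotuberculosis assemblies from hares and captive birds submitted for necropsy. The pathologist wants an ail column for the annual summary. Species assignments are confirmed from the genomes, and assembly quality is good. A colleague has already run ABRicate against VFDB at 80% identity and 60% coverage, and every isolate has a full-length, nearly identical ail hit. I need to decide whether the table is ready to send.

Seeing ail beside those settings makes me pause, because in Y. enterocolitica that screen can miss every carrier while reporting other virulence genes normally. The likely reason is that the database represents ail with another species' version, too different to pass the identity cutoff. Before calling the gene absent there, I would run a known carrier of that species and confirm by annotation.

These isolates, however, are Y. pseudotuberculosis, whose ail the screen does detect. The matches are also nearly identical over the whole gene, so the reference clearly suits them. A related protein such as OmpX would not match that closely, and I have no negatives to explain. Annotating the collection would add nothing to this answer.

I will use the table as it stands and write that ail was detected in all 36 assemblies, giving the ABRicate version, the database date and both thresholds. The column will be headed as gene carriage, since that is what was measured. It can go to the pathologist today.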